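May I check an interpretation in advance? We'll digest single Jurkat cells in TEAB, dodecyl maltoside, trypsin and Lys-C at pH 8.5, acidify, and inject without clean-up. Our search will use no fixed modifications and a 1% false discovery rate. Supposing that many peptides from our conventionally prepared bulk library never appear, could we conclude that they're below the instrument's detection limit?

Your two preparations differ in chemistry as well as amount. When only one stabilizes a reactive group, molecules carrying it may vanish from the other simply by taking unrecognised forms.

Conventional bulk digests are reduced and alkylated, whereas your single-cell cysteines probably remain in disulfides or oxidize. You could therefore blame sensitivity for a preparation loss. See whether the missing peptides disproportionately contain cysteine.

You can often recover these by restoring reduction alone. Put fresh 1 mM dithiothreitol in the mix, acidify promptly after digestion to about pH 2 to preserve the thiols, and keep the plate cold. Skip alkylation and keep searching cysteine unmodified. Since labs disagree about the benefit, compare size-matched cells with and without dithiothreitol, using no library matching, before calling anything undetectable.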